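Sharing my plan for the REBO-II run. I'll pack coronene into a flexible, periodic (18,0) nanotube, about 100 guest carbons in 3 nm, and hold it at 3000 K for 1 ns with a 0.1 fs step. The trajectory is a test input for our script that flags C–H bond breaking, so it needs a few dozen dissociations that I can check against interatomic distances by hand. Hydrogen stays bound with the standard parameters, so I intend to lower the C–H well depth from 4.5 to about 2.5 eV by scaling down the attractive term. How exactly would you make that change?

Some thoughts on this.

The trajectory only has to supply checkable dissociations, so unrealistic chemistry matters little. In REBO-II the pair energy is a repulsive term minus bond order times an attractive term, and for C–H the attraction is a single exponential with a prefactor of about 32.36 eV. Scaling that by 2.5/4.5 would overshoot, because the well is a difference between larger terms and the minimum moves outward.

I can estimate the right factor. The attractive decay constant is about 1.43 per angstrom, and the effective repulsive one is about 4.3. Depth then goes roughly as the scale factor to the power 4.3/(4.3 − 1.43), or 1.5. That gives a factor near 0.68 and lengthens the bond by about 0.13 Å, to roughly 1.22 Å. The cutoff begins at 1.3 Å, so hot bonds will often enter the switching region, which distorts kinetics but is tolerable for a script test.

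What will the freed hydrogen do? Four coronenes supply only 48 hydrogens, trapped in a periodic tube. They can rebind, attach to the wall, or abstract another hydrogen. Wall C–H bonds are weakened equally, but H–H keeps its roughly 4.5 eV well, so H2 becomes a sink and events should taper off. Stripped guests may fuse or bond to the wall. Still, losing most of 48 hydrogens gives a few dozen real C–H breaks, and rebinding adds more. At 3000 K, a 2.5 eV barrier with a prefactor of 10^13 to 10^14 per second suggests lifetimes of roughly 0.2 to 2 ns, with abstraction helping. I'm fairly confident that suffices.

I would go ahead. In a copy of the potential file, multiply the first C–H attractive coefficient by 0.68, giving about 22.0 eV (BIJc_CH1 in LAMMPS CH.rebo), and leave everything else alone. Set the script's breaking threshold near 1.8 Å so the longer bonds' vibrations aren't flagged.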